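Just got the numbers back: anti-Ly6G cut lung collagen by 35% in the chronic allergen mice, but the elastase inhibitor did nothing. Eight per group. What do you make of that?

Count eosinophils before crediting neutrophils. In allergic lungs they can express Ly6G and be depleted too, and losing them could reduce collagen independently of elastase. This varies between models, so compare absolute counts with isotype mice, gating on CD11b-positive, Siglec-F-positive, CD11c-low cells regardless of Ly6G. Also check their Ly6G in allergen mice not given anti-Ly6G, against a fluorescence-minus-one control.

If eosinophils were preserved, neutrophils probably contribute, perhaps through MMP-9, oxidants or effects on TGF-beta or macrophages. Depletion removes everything a neutrophil does, but I wouldn't rule elastase out until you know the inhibitor worked.

Sivelestat, for example, is short-lived, so daily injections can leave much of the day uncovered, and elastase bound to cell surfaces or DNA can be harder to inhibit. Measure activity in stored BAL from inhibitor and vehicle mice with a fluorogenic substrate, ideally in samples taken just before a dose was due. Dilution can release a reversible inhibitor, so clear suppression is more informative than its absence. Also check that both treatments covered the same weeks, since starting after collagen is laid down asks a different question.

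Next, look at the confidence intervals. Eight per group can detect a 35% fall if scatter is modest, but could easily miss 15%. Compare the two treatment effects directly, each against its own control, because one being significant and the other not doesn't show that they differ. Express the reduction relative to saline mice too, as 35% of total collagen could be most of the allergen-induced increase.

Neutrophils often rebound during weeks of anti-Ly6G, and the antibody masks Ly6G staining, so confirm depletion with S100A9 staining on sections. If they had returned, the benefit may reflect an early window or an effect of prolonged antibody treatment.

I'd start with eosinophil counts (cytospins or sections will do), the BAL assay and blinded picrosirius red scoring around the airways, as none needs new mice. If eosinophils fell, add an anti-CCR3 arm with its own isotype, checking that it spares neutrophils and removes at least as many eosinophils. Unchanged collagen would support neutrophils, while a fall calls for testing anti-Ly6G in eosinophil-deficient mice. If elastase was suppressed, move on to other mediators and test the neutrophil role with a CXCR2 antagonist. If it wasn't, or you can't tell, repeat with minipump delivery or use elastase-deficient mice.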